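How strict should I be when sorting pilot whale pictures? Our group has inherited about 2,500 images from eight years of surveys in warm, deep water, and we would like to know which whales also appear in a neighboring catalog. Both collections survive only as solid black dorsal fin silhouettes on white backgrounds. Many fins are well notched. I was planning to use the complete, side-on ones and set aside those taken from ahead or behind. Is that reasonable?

Yes, go ahead. Setting aside angled pictures causes trouble when identity rests on depressed body scars, such as healed cookiecutter bites. Those can be easier to read from ahead or behind, probably because shading brings out their depth. But you have solid fin silhouettes. Whatever scars the living whales carried, your files contain no flank and no shading. All the information is in the outline, which an oblique view distorts.

Start by grouping the images by encounter, by surfacing if that was recorded, and by animal. Put aside fins that are too small in the image for their notches to be resolved.

Next, rate what remains in the conventional way. For focus, judged here by edge definition, assign 1, 4, or 9 for excellent, moderate, or poor. For contrast, assign 1, 3, or 9 for ideal, reasonable, or poor, although black on white will normally earn 1. Add 1 for a perpendicular view, 2 for a slight angle, or 9 for an oblique one. Finally, add 1 if the fin is whole in the image or 8 if part is hidden. Use any surviving field notes to help judge angle, since it can be hard to tell from a silhouette.

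Read totals of 4–6 as excellent, 7–9 as good, 10–11 as fair, and 12 upward as poor. Accepting 9 or less gives you the complete, nearly broadside set you had in mind. Apply that limit to both collections, and do not relax it for a spectacular fin.

Then choose each whale's best outline and compare notch positions, notch shapes, and overall profile with the other catalog. Keep dated versions where a fin has changed, because new damage can alter older notches.

Accept a shared identity only when two people agree and can point to at least one conspicuous feature. Record both catalog numbers, the grades, and the supporting marks in a searchable table, leaving featureless fins unassigned.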